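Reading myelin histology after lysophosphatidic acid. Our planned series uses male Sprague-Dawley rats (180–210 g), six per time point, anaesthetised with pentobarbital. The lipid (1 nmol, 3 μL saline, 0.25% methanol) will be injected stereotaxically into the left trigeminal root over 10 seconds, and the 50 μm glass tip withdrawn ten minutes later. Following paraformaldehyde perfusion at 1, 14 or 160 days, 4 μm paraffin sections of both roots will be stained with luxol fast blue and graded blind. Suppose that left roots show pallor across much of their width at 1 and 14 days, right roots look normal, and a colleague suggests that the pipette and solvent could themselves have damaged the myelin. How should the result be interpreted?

Follow what goes into the root. The 50 μm tip makes a narrow track through a structure well over a millimetre wide. The methanol amounts to just 7.5 nL, already far too dilute to dissolve myelin, and it quickly diffuses away. The lipid arrives at about 330 μM, ample to activate its receptors even after substantial dilution. Some will escape into cerebrospinal fluid or be degraded, but local exposure can trigger myelin breakdown within a day.

The strongest part of your colleague's objection is the fluid itself, since 3 μL in ten seconds could separate fibres and cause oedema, which looks pale. The uninjected right root doesn't control for that. However, to explain your result, the injection would have to damage much of the root's width and leave it pale two weeks later. Saline should spread along the fibres, leak out and be absorbed, leaving mainly a focal track. It might contribute at day 1, but is an unlikely explanation for broad pallor at day 14.

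Next, paraffin processing removes some lipid, and luxol fast blue can be over-differentiated. Either would affect both roots processed together, so normal right roots argue against a staining artefact.

I would read this as demyelination most likely caused by lysophosphatidic acid, present by day 1 and persisting at day 14, with at most a small local contribution from the injection. A few vehicle-injected roots would make that attribution direct, and I'd expect them to show little beyond the track. The stain alone won't tell you whether the axons are preserved.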